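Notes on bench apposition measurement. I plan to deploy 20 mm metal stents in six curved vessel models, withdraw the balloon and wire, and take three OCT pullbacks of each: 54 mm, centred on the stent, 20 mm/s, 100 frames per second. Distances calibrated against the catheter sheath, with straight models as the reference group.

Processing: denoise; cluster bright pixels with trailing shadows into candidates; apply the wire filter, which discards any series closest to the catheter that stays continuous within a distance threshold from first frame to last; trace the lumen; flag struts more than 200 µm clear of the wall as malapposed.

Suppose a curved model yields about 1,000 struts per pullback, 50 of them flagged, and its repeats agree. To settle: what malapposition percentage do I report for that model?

The step worth tracing is the wire filter, since you will have withdrawn the wire. With no wire to find, it could in principle take the struts nearest the catheter instead, and in a curve those may well be the malapposed ones. Losing even one every few frames would matter against a count of 50.

However, the filter requires continuity from the first frame to the last. At 20 mm/s and 100 frames per second, your frames are 0.2 mm apart, giving 270 per pullback. The stent occupies about 100, leaving about 85 frames, or 17 mm, without struts at each end. No series of struts can span that pullback, so the filter as defined will leave them alone. Your yield of about ten struts per stented frame is also plausible.

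The other consideration is that the catheter sits obliquely in a bend, which can stretch the apparent gap relative to the straight models. As a rough estimate, a tilt of 10 to 20 degrees adds up to 2 to 6 percent, or about 3 to 13 µm at your threshold. That is around or below OCT's axial resolution and would affect only borderline struts, so it is unlikely to change the result materially.

Report about 5% malapposed struts for that model, from 50 of 1,000, defined as strut cross-sections more than 200 µm clear of the wall. Use the mean of the three pullbacks as that model's value for comparison with the straight group. No correction for the wire filter is needed.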